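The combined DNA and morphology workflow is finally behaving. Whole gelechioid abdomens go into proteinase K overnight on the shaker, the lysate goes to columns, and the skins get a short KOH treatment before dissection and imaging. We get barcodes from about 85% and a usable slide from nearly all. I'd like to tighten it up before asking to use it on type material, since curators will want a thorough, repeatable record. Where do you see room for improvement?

The biggest gap is that your first images come after digestion. Overnight shaking and KOH can remove scent scales, tufts and mating plugs while still leaving a good slide. Photograph the moth, its labels and the dry abdomen from three sides, then image the abdomen again after lysis, before KOH or cleaning.

Next, try gentler lysis on expendable specimens of similar age and size to the types. Compare your routine with unshaken incubations at 56 °C, both overnight and for two to four hours, and adopt the mildest that works. Draw off the lysate without lifting the skin, and check the residue for scales and spines before anything goes onto a column. Keep those in a labelled glycerol microvial, and photograph the genitalia before flattening.

Your 85% may not carry over to old types, whose DNA will be fragmented. Use a cleanup that retains short fragments, with a blank in every batch. Short overlapping amplicons suit a few barcodes, while genome skimming is better for the oldest material.

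Give curators a one-page protocol with before and after images and success rates by specimen age. Log times, temperatures, reagent lots and operator under one identifier linking pin, slide, extract and sequence, and agree beforehand who keeps the remaining DNA.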